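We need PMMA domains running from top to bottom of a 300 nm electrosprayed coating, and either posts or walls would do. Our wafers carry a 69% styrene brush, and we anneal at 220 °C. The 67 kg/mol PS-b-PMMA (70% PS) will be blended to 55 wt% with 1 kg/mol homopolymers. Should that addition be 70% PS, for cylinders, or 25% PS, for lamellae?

Pairing a shape with a surface usually relies on rules for undiluted polymer, and yours is more than half additive. When an additive consists of very short chains, its many ends probably draw it to the wall. Orientation then depends on how much of it each arrangement would keep away, and whether the surface's chemical preference repays that cost.

In your first recipe, flat cylinders exclude only a little PMMA homopolymer while letting PS cover a brush that likes it. In the second, flat lamellae would exclude a great deal, so standing up is favored. Choosing cylinders because the brush is known as neutral for them would leave your PMMA running sideways, buried in the coating.

Take the lamellae. At this loading the neat guidance points the wrong way, and your brush should give horizontal cylinders but mostly vertical lamellae, even across 300 nm. The second recipe has a total PS fraction of 0.45 × 0.70 + 0.55 × 0.25, or about 0.45, and lies in the 50–60% loading range where order is best. Mixed orientation remains possible, so make one film first. Accept it if GISAXS shows in-plane orders at 1:2:3 with no ring and a cleaved edge shows unbroken walls.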